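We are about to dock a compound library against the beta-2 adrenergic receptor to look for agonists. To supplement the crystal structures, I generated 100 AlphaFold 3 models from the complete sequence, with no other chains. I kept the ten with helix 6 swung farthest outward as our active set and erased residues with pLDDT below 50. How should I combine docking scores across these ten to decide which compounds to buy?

Outward-swung models can arise when AlphaFold 3 packs the disordered C-terminal tail into the G protein site, where it stands in for a partner. Your selection may have favored exactly those models, and erasing uncertain residues leaves the helices where they were.

Rebuild the set before combining any scores. End the input sequence just after helix 8, generate another 100 models, and compare their cytoplasmic openings and ligand pockets with active crystal structures. Dock into those that match, or use the crystal structures alone if none do. Confirm agonism in cells.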